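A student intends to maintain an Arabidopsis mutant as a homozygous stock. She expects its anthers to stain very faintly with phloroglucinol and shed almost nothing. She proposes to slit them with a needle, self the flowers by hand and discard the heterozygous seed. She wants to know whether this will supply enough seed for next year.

**What does her proposal assume, and why is the stain poor support?**

It assumes that usable pollen is trapped. Faintly staining anthers can instead open normally and contain mostly aborted grains, as those of cand1-3 do despite roughly normal lignin autofluorescence. A needle would not cure that defect.

**How can she tell whether slitting will help her line?**

She should compare mutant and wild type, with at least three biological replicates, using Alexander stain on intact anthers and toluidine blue sections spanning stages 11 to 13. The series catches late pollen loss, and stage 13 shows whether the stomium opens. Slitting makes sense for closed anthers holding purple grains. Green, collapsed grains indicate abortion, and any survivors need DAPI staining and a germination test.

**Can she discard the heterozygotes once she finds good pollen?**

She must first test the female side by putting wild-type pollen on both mutant and wild-type pistils. Failure confined to the mutant indicates an additional female defect. She should keep the heterozygous stock until both pollen and pistils prove functional.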